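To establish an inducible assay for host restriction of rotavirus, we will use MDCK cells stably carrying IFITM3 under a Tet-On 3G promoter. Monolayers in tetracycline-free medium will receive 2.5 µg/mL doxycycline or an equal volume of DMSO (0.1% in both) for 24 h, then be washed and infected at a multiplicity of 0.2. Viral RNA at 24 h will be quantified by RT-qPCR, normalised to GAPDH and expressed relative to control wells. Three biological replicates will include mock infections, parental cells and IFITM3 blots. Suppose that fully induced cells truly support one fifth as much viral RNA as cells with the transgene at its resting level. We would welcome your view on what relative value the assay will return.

I start with what the RT-qPCR sees, which is any rotavirus RNA carrying the amplicon, including inoculum that never replicated. That residue would put a floor under both groups. If it equalled 5% of the newly made control RNA, the ratio would be 0.25/1.05, or about 0.24, and it would need to reach a third to give 0.4. A productive 24 h infection from a multiplicity of 0.2 should exceed retained input by orders of magnitude, so I expect little compression.

Next I wonder whether DMSO could shift IFITM3 expression, leaving the control unrepresentative of resting cells. It would have to change restriction about twofold to move the result to 0.4. At 0.1%, that is implausible: DMSO does not activate the Tet-On transactivator, this dose is not expected to provoke an interferon response, and both groups receive it. Any promoter leak or endogenous IFITM3 is already part of the resting level against which the fivefold effect is defined.

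Finally, I consider the doxycycline pulse. If IFITM3 did nothing, I would expect a ratio near 1, unless doxycycline itself affected viral replication or GAPDH. A large effect is unlikely after pretreatment at this dose, and parental cells given the same treatments would reveal it. Washing does allow induction to fade, but IFITM3 acts at entry, when the cells are still fully loaded with protein. Later rounds of infection could meet somewhat less, although residual doxycycline, transcript and protein take time to clear. Keeping doxycycline in the medium would be a reasonable option for longer infections.

I therefore expect the assay to return a relative value of about 0.2, with the DMSO control set to 1. That is an 80% reduction, corresponding to a ΔΔCt of about +2.3 cycles with efficient amplification.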